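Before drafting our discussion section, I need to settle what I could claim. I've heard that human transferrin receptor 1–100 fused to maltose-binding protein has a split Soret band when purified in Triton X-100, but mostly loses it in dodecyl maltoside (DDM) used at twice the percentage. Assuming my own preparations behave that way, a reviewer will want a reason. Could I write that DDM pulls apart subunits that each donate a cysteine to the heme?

I can offer that as one possibility, but I can't state it as the cause. What I can say plainly is that the two recipes give different spectra. Bands near 370 and 450 nm indicate two thiolates in the Triton preparation, whereas the DDM preparation has a band near 385 nm and a shoulder near 455 nm. Since C62A and C67A in Triton also peak near 385 nm, most of the heme in DDM probably remains bound with one cysteine ligand lost.

Those spectra don't count subunits. The recipes also differ in concentration as well as detergent, and the higher concentration or batch variation might disturb the site or bring along loosely held heme.

I can narrow this down. I'll start from a single membrane batch, purifying half with 1% then 0.1% Triton and half with 2% then 0.2% DDM, in parallel. Fresh Triton from dark storage at 4 °C will guard against peroxide effects. I'll keep imidazole out, because it can erase the split by displacing cysteine, and read each sample against its matching buffer.

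If the shapes differ, I'll repeat both and include a portion in 1% then 0.1% DDM. A departure from Triton at both DDM levels would let me write that the evidence points to detergent type. A departure only at the higher level would point to concentration. If it doesn't recur, I'll suspect the preparation. Even the first outcome would not demonstrate subunit separation, and none would reveal coordination in native membranes.

For a reproducible difference, my draft will read: "The spectrum of the purified fusion depends on detergent conditions, probably reflecting loss of one cysteine ligand in the DDM preparation. Separation of subunits that each supply a cysteine is one possible explanation." I'll add what the lower DDM level indicates, present both wild-type spectra, and compare the mutants with wild type purified in parallel by the full Triton recipe.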